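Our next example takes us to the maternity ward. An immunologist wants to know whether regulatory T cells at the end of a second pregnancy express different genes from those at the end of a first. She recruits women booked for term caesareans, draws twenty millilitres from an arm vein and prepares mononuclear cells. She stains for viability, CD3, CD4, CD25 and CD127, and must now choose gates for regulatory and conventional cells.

Ask where these cells came from. In decidua, some Tregs express CD127, and we would sort them as CD25-high CD26-low against a broad CD25-low/intermediate conventional population. Experience with that approach varies among laboratories, so you would test it locally. But her cells came from a vein, and in blood CD127 separates the lineages well. She should go ahead with her panel, taking CD25-high CD127-low cells as Tregs and CD25-low CD127-positive cells as conventional. A routine FOXP3 and Helios stain on a little of each fraction will check the sort.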